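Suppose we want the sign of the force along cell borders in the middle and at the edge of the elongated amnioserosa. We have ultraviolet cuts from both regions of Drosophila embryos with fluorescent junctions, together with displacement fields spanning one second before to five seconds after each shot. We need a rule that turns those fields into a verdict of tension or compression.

A shot aimed at a junction damages a volume, and in thin, overlapping cells that volume often includes a nucleus. The rule must allow for this.

First define direction. For displacement v at position p and a cut at c, cos θ = v·(c−p)/(|v||c−p|) is positive for inward movement and negative for outward movement.

Now let h be the fraction of shots that hit nuclei. Then:

P(outward) = h × P(outward | hit) + (1−h) × P(outward | spared).

Only P(outward | spared) can support junctional tension. Since hits are associated with outward movement, the total can exceed zero without any tensed junctions. Two regions could also differ simply because h differs.

Junction images cannot separate these terms. We must therefore label nuclei in a second colour, take a stack before firing, and drive h towards zero by avoiding all nuclei, including the neighbours'. A second stack, scored blind to direction, identifies accidental hits for separate reporting.

The association is only correlative, so check it with deliberate hits. Inward movement with nuclei spared supports compression, although leakage and wound contraction remain possible.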